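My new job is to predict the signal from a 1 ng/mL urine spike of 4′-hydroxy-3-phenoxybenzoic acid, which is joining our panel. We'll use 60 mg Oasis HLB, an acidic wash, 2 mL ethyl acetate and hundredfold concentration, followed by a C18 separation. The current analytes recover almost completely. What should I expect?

I'd be inferring one component's fate in a separation from the behavior of the majority. Yet a distinctive minority can go elsewhere without disturbing the rest. A partly digested membrane complex can sediment normally while a heavily labeled fragment stays at the top of the tube, possibly freed by detergent.

Our well-behaved panel is that reassuring main peak. The newcomer may stay on the sorbent, so assuming similar recovery would have me promising far too much signal.

For this phenolic acid on HLB with these solvents, the working figure is about 10%, though it's thinly supported. My spike would look like 0.1 ng/mL even before suppression, which can cost another factor of ten or more in so concentrated an extract. Bond Elut Plexa recovers it fully but can lose polar neutrals. I'll try the whole panel on both, spiking three aliquots before extraction and three after, alongside blanks and solvent standards. Then I'll choose the spike level from recovery times matrix factor.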